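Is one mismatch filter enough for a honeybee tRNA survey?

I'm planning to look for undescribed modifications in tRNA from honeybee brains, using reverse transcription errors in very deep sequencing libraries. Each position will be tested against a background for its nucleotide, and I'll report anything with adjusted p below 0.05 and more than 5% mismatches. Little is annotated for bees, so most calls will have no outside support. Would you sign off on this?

What catches my eye is that your test distinguishes the four bases while your 5% cutoff treats them alike. In OTTR-seq of archaeal tRNA, G and C positions with no known modification give more mismatches than A and U, presumably from a higher native error rate. They often exceed 5% and survive just the sort of test you describe. Great depth is no defence, because a site that sits steadily above the test threshold turns significant whether it is modified or not.

Whether bee tRNA does the same with your enzyme is something to measure, and I would go about it this way.

1. Make several unmodified bee tRNA transcripts and carry them through your exact library preparation. Established unmodified positions away from known modifications would also serve, but you will have few of those.
2. From the brain libraries, keep reads from mature tRNAs. Calculate each position's mismatch fraction, and do likewise for the transcripts.
3. Take the 75th percentile of rates for each reference base. Use a beta model to test sites against the appropriate percentile, then correct the p-values for multiple testing.
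4. Among well-covered control positions, divide the number that are significant and over 5% by the number examined, separately for each base. These four fractions matter more than anything else here.
5. Keep your single cutoff if background is far below it for every base. If G or C passes clearly more often than A and U, lift that base's cutoff to 10% and see how the controls fare. Raising the cutoff for all four might serve as well, but the split is a practical place to begin.
6. Call significant sites above their cutoff high-confidence. List the other significant sites separately, since some will be real and some false, and don't describe uncalled sites as unmodified.

A pile of new G and C calls just over 5% should send you back to step 4. Add the transcript controls, let them set the cutoffs, and I would sign off.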